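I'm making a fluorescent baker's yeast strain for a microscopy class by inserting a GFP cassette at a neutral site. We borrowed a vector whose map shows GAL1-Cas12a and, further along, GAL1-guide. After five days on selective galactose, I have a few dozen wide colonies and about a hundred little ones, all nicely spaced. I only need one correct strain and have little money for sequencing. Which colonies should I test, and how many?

Start with ten of the little colonies. The two GAL1 promoters on your vector can recombine with each other, and the wide colonies that tend to result are poorly edited. They probably thrive because they have kept the selectable marker without a complete editing system. Making Cas12a and mending its cuts holds cells back, so choosing the best growers works against you even at a neutral site.

Write down each colony's size, restreak it, and run PCR with primers flanking the donor arms. Spend your sequencing money only on clean products of the expected length. As the vector is new to you, add a few wide colonies to the PCR to see how strongly size predicts editing.

If you need more candidates, call the positive fraction among the little colonies p and test ln(0.05)/ln(1 − p), rounded up, for a 95% chance of at least one hit. At p = 0.5, that means five. Finally, cure the vector and check that the strain grows as well as its parent.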